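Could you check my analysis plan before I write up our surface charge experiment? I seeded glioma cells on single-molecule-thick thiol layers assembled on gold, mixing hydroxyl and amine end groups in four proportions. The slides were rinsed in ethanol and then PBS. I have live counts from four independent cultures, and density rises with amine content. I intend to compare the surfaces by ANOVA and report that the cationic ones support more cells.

Your plan is sound. A charge trend can mislead on cast, briefly rinsed hydrogels, where residues held in the bulk probably suppress colonization and strong charge masks the suppression. Such gels call for a comparison with discs dialyzed for several days. Your surfaces are monolayers on gold, so there is no gel interior to store unbound polymer or solvent, and ordinary rinsing is appropriate. Average the fields within each culture, run the ANOVA with culture as a block, and report each surface's density relative to the hydroxyl surface, with confidence intervals.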